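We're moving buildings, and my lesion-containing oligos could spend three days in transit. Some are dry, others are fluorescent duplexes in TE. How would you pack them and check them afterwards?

I'd send the dry oligos at ambient temperature and the duplexes frozen on dry ice. Seal the dry tubes in a bag with desiccant, put the solutions in screw-cap tubes with O-rings, and wrap everything fluorescent in foil. Seal the duplexes in a barrier pouch too, since carbon dioxide can acidify them. Allow roughly 10 to 15 kg of dry ice in a thick, vented foam box, and check that the movers accept it.

Cold packs are a good alternative for stable lesions such as uracil or tetrahydrofuran, which tolerate three days in TE. Keep 8-oxoG and other sensitive lesions frozen even when dry, and make natural abasic sites fresh after the move. If possible, carry a reference aliquot of anything precious straight between freezers.

On arrival, let dry tubes reach room temperature before opening, and spin everything down. Run about 0.5 to 1 pmol of each labelled substrate on a native gel to check annealing, then on a 15 to 20% denaturing gel with and without the appropriate repair enzyme and cleavage step. Compare with scans made before packing, looking for unchanged background and maximum cleavage. The dry stocks can wait until first use.

If a duplex has separated, reanneal it with 50 to 100 mM NaCl. If fluorescein looks dim, check the pH before reordering.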